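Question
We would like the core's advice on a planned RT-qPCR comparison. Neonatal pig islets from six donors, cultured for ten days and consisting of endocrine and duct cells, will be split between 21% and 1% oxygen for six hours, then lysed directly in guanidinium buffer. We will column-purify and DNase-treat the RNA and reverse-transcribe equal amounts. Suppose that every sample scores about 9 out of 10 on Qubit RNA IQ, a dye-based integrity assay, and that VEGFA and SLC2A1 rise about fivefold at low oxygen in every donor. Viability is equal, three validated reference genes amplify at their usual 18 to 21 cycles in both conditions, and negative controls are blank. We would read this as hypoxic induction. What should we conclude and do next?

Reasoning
Your reading depends on whether anything besides oxygen could selectively raise these two transcripts, and with pancreatic material the first suspect is RNA degradation. Qubit RNA IQ reports dye binding to large or structured RNA relative to small fragments, so it is an indirect guide to mRNA integrity. However, pancreatic RNase comes mainly from acinar cells, your cultures are endocrine and duct cells, and guanidinium inactivates RNases on lysis. More directly, three reference transcripts amplify at their usual cycles in both arms. Hidden degradation does not fit that result, so an electrophoretic trace would not change the interpretation.

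Loading equal amounts of RNA also makes the measurement relative, and hypoxia can shift housekeeping genes. Yet a fivefold change is about 2.3 cycles. For normalization to create it, total RNA and all three references would have to fall together by about 80% in six hours while sparing your targets, which is implausible in equally viable cells. That short interval and equal viability also argue against a change in cell composition. Genomic DNA or contamination is a poor explanation given DNase treatment, blank controls and the same response in six paired preparations.

The culture conditions do have side effects. Islets consume oxygen, so their centres may be somewhat hypoxic even under 21%, and opening the chamber begins reoxygenation. Both would tend to shrink the difference, and direct lysis leaves little time for transcripts to decay. Low oxygen may also increase glucose use and acidify the medium, but those are consequences of the treatment you meant to test.

Finally, VEGFA and SLC2A1 are well-established targets of hypoxia-inducible factors, and from general knowledge of that response, fivefold at six hours is quite ordinary. Your claim does not depend on identifying which cell type responds or proving the mechanism.

We would therefore conclude with high confidence that six hours at 1% oxygen induces VEGFA and SLC2A1 mRNA in these islet preparations. Run the comparison as planned, analyse the paired normalized cycle values with donor as the replicate, and report it without additional assays.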